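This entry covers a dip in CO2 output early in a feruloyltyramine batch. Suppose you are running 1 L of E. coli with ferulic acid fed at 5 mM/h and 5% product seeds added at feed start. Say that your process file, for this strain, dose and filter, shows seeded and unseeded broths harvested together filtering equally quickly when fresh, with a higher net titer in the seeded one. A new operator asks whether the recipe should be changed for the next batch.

The usual practice is to seed and carry on, and its weakness in this kind of culture is that seeds can make the broth clog a coarse filter while adding no product. That matters when the solid is to be filtered and nobody has compared fresh seeded and unseeded broths under the conditions in use.

Your process file already contains that comparison. It covers the same strain, seed dose and filter, and the broths were harvested together. Both filter well and seeding gives more product, which is exactly when seeds are worth keeping. The explanation for clogging in other circumstances has no bearing on this decision, and no further test is needed.

The early dip does not mean that the seeds have failed. They remove the temporary spike in dissolved product, but respiration drops at the start of feeding with or without them.

Continue the feed at 5 mM/h, harvest when total product levels off as respiration fades late in the run, and filter the broth fresh as usual. Seed the next batch according to the existing recipe.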